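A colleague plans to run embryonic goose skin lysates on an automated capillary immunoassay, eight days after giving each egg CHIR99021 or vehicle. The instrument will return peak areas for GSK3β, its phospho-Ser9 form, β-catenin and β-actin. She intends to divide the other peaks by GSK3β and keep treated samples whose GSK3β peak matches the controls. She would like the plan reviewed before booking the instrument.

Her filter could discard properly treated embryos. On blots of this tissue, total GSK3β is down at eight days, and later recovers or overshoots.

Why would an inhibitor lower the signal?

Nobody knows. Each cell might contain less, or the skin's mix of cells might change.

She should normalize to β-actin and check how treated and vehicle replicates behave in her capillaries. Both GSK3β peaks need reporting, because a smaller total inflates the phospho/total ratio. I recommend dropping any GSK3β requirement and trying β-catenin above the vehicle spread as her filter.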